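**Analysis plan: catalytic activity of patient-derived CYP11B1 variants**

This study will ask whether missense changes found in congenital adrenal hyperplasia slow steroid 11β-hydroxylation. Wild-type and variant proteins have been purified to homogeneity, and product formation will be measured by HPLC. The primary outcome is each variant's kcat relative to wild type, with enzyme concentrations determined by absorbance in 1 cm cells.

Rates will be normalized to substrate-saturated ferric enzyme, calculated in µM as A393 × dilution / 0.096 after confirming a complete spin shift with 400 µM 11-deoxycorticosterone. Conventional CO difference readings would exaggerate kcat, since dithionite leaves some CYP11B1 unreduced despite bound substrate. Because A393 can include inactive heme, we will also measure CO binding with 5 mM Cymal-5 substituted for steroid. Evidence for this detergent covers only wild type and one variant, so we will inspect every protein's absolute spectra. Residual 392 nm absorbance or growing P420 will mark that CO estimate as a lower bound.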